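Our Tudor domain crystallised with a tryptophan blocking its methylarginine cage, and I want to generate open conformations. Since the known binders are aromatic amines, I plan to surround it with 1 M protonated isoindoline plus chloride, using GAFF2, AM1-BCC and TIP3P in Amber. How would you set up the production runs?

Run a pilot first, because this probe can stack despite its charge, leaving the cage short of free molecules. If lasting stacks give a strong ring-centre radial distribution peak at 3.5–6 Å, anchor an uncharged dummy atom in the middle of each probe's aromatic ring. Set dummy–dummy Lennard-Jones parameters to Rmin = 12 Å (enter Rmin/2 = 6 Å) and ε = 0.0001 kcal/mol, and zero all other dummy pairings with ParmEd's changeLJPair. The evidence is limited, so confirm that the peak goes and the curve flattens near one, and analyse only mixed frames.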